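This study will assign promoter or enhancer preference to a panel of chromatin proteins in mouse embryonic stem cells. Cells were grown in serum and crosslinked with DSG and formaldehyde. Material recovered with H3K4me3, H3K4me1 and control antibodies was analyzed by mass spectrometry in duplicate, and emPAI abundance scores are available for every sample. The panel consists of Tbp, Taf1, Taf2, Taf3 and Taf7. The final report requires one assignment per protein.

We will assign each protein according to the mark that recovers more of it. That rule can mislead when a protein spreads around weakly active promoters, as Polycomb complexes do. A pulldown reflects marks over the entire occupied region, and those regions can be similarly poor in H3K4me3 and H3K4me1. The scores then nearly tie, and PRC2 tends to be mislabeled as an enhancer binder.

Our panel contains only TFIID subunits, which concentrate at active transcription start sites. None belongs to PRC1 or PRC2. The fragments they occupy carry the marks of the elements they bind, so the ordinary comparison is appropriate and no protein needs a Polycomb flag.

We will average the duplicate emPAI scores and retain proteins at least fivefold above the control. A higher H3K4me3 score will give a promoter call, and a higher H3K4me1 score will give an enhancer call. Each call will appear with its H3K4me3/H3K4me1 ratio. Any near tie will be listed as ambiguous, and clear differences will be reported as preferences without further adjustment.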